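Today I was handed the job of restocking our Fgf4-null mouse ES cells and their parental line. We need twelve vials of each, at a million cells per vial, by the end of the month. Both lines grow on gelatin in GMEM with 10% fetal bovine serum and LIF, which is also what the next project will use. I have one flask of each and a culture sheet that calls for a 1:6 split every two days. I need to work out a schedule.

The genotype makes me pause, because Fgf4-null cells can become very slow when kept for a long time in serum-free 2i+LIF. In that setting I would add 10% serum for maintenance and take it out at least a day before experiments. These flasks, however, are in conventional serum and LIF, and they will stay there through freezing and afterwards. There is no serum-free period to plan around, so I will follow the culture sheet for both lines.

1. I will check the labels against the genotyping records, look for differentiated colonies and send spent medium for a mycoplasma test.

2. I will feed daily with the existing medium and passage onto fresh gelatin every two days, starting at the usual 1:6.

3. I will count what I seed and what I harvest, as I would for any bank. Dividing the harvest by the input gives the fold expansion, F.

4. I will aim for fifteen million cells per line, which leaves some spare. With two passages left, I need to seed fifteen million divided by F squared. If F is six, that is about 420,000 cells. I will replate everything at the intermediate passage and increase the growth area to keep the density normal.

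5. I will harvest while the cultures are still subconfluent, resuspend them in our usual freezing medium with 10% DMSO and dispense a million cells into each labeled vial.

6. I will cool the vials at about 1 °C per minute to −80 °C and transfer them to liquid nitrogen the next day.

7. I will thaw one spare vial per line into the same growth medium to confirm recovery, then enter the passage numbers and box positions in the inventory.

One batch of medium and one calendar will cover both lines. I can coat the flasks this afternoon.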